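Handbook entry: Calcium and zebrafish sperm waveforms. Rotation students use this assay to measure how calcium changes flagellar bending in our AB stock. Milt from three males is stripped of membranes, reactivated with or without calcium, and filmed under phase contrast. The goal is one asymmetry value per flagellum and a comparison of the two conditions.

The customary approach tunes ATP for vigorous beating in EGTA. However, increasing ATP trades responding cells for speed, and 150–200 µM can silence calcium samples entirely.

1. Make a shared base so conditions match: 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Demembranate in 20 volumes of base with 0.1 mM EGTA. Keep on ice and use within an hour to limit deterioration.
3. Reactivate in 10 volumes of base with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂. ADP narrows the frequency spread.
4. Repeat at 100, 150 and 200 µM ATP, because the cutoff is not firmly established.
5. **Use throughout the ATP level giving the most steady beaters in calcium**, since that condition fails first.
6. Film head-attached cells at about 100 frames per second, tracing at least five frames across one cycle to cover both bends.
7. Fit pooled tangent angle against arc length. Report the absolute slope as asymmetry, alongside the fraction beating.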